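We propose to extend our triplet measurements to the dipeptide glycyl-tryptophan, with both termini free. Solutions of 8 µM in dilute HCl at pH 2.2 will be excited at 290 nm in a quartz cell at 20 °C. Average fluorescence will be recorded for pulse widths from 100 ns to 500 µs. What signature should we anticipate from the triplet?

The peptide has a group that will be only partly protonated at this pH. Wherever illumination changes such a group's hold on its proton, the population can move between brighter and dimmer states. If it moves at the pace of the kinetics under study, it becomes part of the measured curve.

The triplet alone should give a microsecond decay. However, free tryptophan in unbuffered acid brightens over about 0.5–10 µs and masks that decay, probably because light drives slow deprotonation of its carboxyl group. Your peptide keeps that group, so I suspect you would underestimate its triplet, though the size and even the direction of any distortion need testing.

For tryptophan, 40 mM HEPES or Tris makes the rise negligible even this far below the usual buffering range, evidently by hastening proton exchange. Please add a series of 0, 5, 10, 20 and 40 mM HEPES, each titrated to pH 2.2 and measured at your highest irradiance. If the peptide behaves similarly, the decay should deepen and then stop changing. Fit the triplet only at a concentration on that plateau.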